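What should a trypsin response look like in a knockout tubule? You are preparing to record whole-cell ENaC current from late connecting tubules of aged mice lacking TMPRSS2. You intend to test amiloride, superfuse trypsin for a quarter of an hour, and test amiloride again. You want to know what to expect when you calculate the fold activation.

Dividing the final current by the starting current misses the peak and counts this segment's spontaneous rise as activation. At 20 µg/ml trypsin, expect a maximum usually within 3–5 minutes, followed by a gradual decline.

Confirm timing and drift in a few treated and mock cells per segment and genotype. Apply and remove 4 µM amiloride repeatedly to track the sensitive current, ΔI. Calculate ΔI(+3 min)/ΔI(−1 min), moving the reading for all groups if the peak lies outside that window. Report each ratio minus the mean from matching cells given a mock exchange on the same schedule.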